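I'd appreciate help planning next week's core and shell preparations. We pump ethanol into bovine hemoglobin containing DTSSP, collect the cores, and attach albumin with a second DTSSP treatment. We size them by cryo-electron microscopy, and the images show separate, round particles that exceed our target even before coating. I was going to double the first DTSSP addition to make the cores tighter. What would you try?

Diameters of desolvated particles can rise with the amount of DTSSP present while they form. Doubling your first addition could therefore enlarge the cores, perhaps by fastening neighboring clusters together. I would drop that addition and let a single later reaction secure both core and shell.

Form the cores from 1 mL of 3 mg/mL hemoglobin in plain PBS, pumping in 4 mL of ethanol over four minutes with stirring. Centrifuge at 15,000 × g for 15 minutes. Sonicate the pellet into 1 mL of PBS containing 3 mg/mL albumin, and then introduce 5 mM DTSSP. After an hour of stirring at 4 °C, quench with Tris (30 mM, pH 7.4, 15 minutes). Recover the product in the cold at 20,000 × g for 30 minutes.

Support for this comes from just one protein, so image replicate preparations beside your current ones, allowing for a modest increase from coating. Measure hemoglobin in the supernatants as well. Restore a minimal first addition only if the cores fall apart without it.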